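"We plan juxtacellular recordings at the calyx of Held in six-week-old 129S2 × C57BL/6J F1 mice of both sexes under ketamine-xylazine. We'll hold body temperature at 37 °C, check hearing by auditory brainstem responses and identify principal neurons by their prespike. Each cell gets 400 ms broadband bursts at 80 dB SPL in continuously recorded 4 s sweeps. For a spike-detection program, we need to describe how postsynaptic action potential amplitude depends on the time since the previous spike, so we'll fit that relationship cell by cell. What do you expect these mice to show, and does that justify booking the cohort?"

At six weeks the calyx of Held is functionally mature, and principal neurons fire brief spikes at up to several hundred hertz. After each spike, sodium channels need milliseconds to recover from inactivation while potassium conductance subsides. A closely following spike therefore rises more slowly and appears smaller in a juxtacellular recording. Amplitude should be lowest at intervals of about 1–2 ms and recover toward a plateau over several to a few tens of milliseconds, with the depth varying among cells.

Fitting that curve requires both short and long intervals. An 80 dB burst should supply the shortest at onset, and a sustained rate of 100–300 Hz would give 40–120 spikes per sweep. The remaining 3.6 s supplies long intervals through spontaneous firing, and even an otherwise silent cell provides a fully recovered first spike. A few minutes should thus yield thousands of events per cell.

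Poor hearing could remove the short intervals, but the age-related loss associated with C57BL/6J mainly develops months later, and the brainstem responses will reveal any early deficit from either parent. Cooling would slow recovery, but temperature is held at 37 °C. Ketamine-xylazine leaves this pathway strongly responsive to sound. Changes in electrode contact can alter amplitude substantially, but usually over tens of seconds to minutes, whereas short and long intervals recur within every 4 s sweep. The prespike precedes the postsynaptic spike by roughly half a millisecond, allowing the two to be separated and helping to distinguish a diminished spike from a neighbor's.

These mice should show smaller spikes at short intervals with rapid recovery, and there is little risk that the protocol will fail to capture the relationship. Booking the cohort is justified.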